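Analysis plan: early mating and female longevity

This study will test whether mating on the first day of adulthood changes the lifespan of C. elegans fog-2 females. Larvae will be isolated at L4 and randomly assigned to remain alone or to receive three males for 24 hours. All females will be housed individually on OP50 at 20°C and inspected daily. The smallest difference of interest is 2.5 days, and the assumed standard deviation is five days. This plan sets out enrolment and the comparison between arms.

Enrolment will assume that just 40% of each arm reaches an age-related death. Vulval rupture can remove more than half of unmated females. It becomes rare after brief mating, but internal hatching then removes about half, because reproduction continues while the egg-laying system deteriorates. Wall desiccation should account for a few percent at most. The small allowance used in hermaphrodite assays would leave both arms badly underpowered.

1. The target is 16 × (5/2.5)² = 64 age-related deaths per arm, giving about 80% power at two-sided 5% significance.
2. Dividing 64 by 0.40 gives 160 unmated and 160 successfully mated females.
3. Mating will be confirmed by the presence of progeny. Failures will be listed separately and covered by extra pairings. A provisional success fraction of 0.70, borrowed from hermaphrodites, requires about 230 pairings.
4. Rupture will mean extrusion of the intestine through the vulva, and internal hatching will mean hatched larvae inside the mother. Scorers will enter a day and cause for every animal lost.
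5. A pilot will precede enrolment and continue to the final death so that late ruptures are captured. Support for the assumed rates is limited, findings elsewhere are mixed, and diet, temperature or handling may alter them. Pilot rates will replace our assumptions. If they remain uncertain, we will use a retention of 0.33, or about 195 females per arm.
6. Exclusions will be presented by cause within each arm. Matching totals will not be taken as evidence of comparability, because each arm may have lost a different kind of animal.
7. Lifespan among retained females will be described as conditional on escaping rupture and hatching. Since censoring these events may also introduce bias, a second comparison will count both as deaths. Both results will be reported, with any disagreement stated.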